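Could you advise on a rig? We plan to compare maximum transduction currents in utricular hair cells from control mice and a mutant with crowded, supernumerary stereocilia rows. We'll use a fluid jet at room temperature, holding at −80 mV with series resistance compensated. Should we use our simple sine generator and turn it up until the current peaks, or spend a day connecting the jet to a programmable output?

Voltage error is the usual worry with maximal currents, but your compensation addresses that. I'm more concerned about finding a ceiling by pushing ever harder on an irregular, breakable structure. If force reaches its parts unevenly, it can come apart before they all respond, so gentle and strong pushes both read low.

Cochlear bundles with extra rows can behave this way, probably because some rows move too little in the jet. The evidence comes from immature inner hair cells of one mutant, so for your utricles this is only a suspicion. If it holds, you could miss an increase or report a false deficit.

Choose the programmable output, which lets you check. A larger sinusoid may split the bundle, whereas an excitatory offset can recruit current without damage. Keep the amplitude below whatever separates rows in pilot cells. Deliver two identical bursts, perhaps five cycles at 50 Hz, with a 100 ms step toward the tallest row between them. Start the step near a quarter of the peak drive, and raise it cautiously until the second response stops growing. In both genotypes, divide the second peak-to-peak response by the first. A ratio above one that disappears when you omit the step suggests current that the sinusoid alone misses.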